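Read a peak of the histone H3.3 hastily, and you will announce that the proteins packaging that DNA are exchanging quickly. At some edges of repressed chromatin in fly cells, you would have it backwards. Direct labelling shows slower exchange there, and H3.3 may simply be favoured in packages that stay put.

Now take the receptor for the immune signal IL-10. Fixed images rarely catch it in compartments marked by the autophagy protein LC3, probably because it passes through quickly. Slow the traffic with bafilomycin, and substantial overlap appears. In both cases, we wanted a flow and saw something that also depends on waiting time.

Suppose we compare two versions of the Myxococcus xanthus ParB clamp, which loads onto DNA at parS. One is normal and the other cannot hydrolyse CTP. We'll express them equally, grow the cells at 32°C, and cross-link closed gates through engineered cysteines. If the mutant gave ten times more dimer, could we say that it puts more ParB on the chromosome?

Our mutant could be like H3.3, conspicuous because it lingers in the state we detect. Our normal protein could be like the receptor, moving on before we catch it. Both errors would flatter the mutant. And don't treat the mutation as our bafilomycin, because a clamp can get stuck shut without being on DNA at all.

We know this from Bacillus subtilis. Normal ParB there barely cross-links through T22C, apparently because much of the bound protein is open. The hydrolysis mutant E78Q cross-links strongly, largely without parS, and actually occupies parS less. Neither signal measures loading.

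In Myxococcus we can only suspect the same, so we test it. Run ChIP-qPCR on both versions at parS, its flanks and a distant locus, relative to input. Then, because a mutant may spread further, integrate background-subtracted ChIP-seq signal over each entire enriched region, with a spike-in, before saying which has more.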